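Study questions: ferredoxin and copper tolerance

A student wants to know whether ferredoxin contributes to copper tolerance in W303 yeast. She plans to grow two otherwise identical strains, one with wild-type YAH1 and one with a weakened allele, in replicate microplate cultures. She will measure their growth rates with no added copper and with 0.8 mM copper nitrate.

1. How does a growth difference arise here?

Weakening ferredoxin sensitizes W303, so the mutant slows at a copper dose that barely inhibits the wild type.

2. When would this background mislead her?

It would mislead her if she relied on overexpression. Extra ferredoxin protects Hap1-defective BY4741 but gives no detectable protection in W303. Her experiment reduces function, so that problem does not apply.

3. How should she proceed?

She should stay with W303, divide each strain's growth rate in copper by its untreated rate, and compare those ratios as planned.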